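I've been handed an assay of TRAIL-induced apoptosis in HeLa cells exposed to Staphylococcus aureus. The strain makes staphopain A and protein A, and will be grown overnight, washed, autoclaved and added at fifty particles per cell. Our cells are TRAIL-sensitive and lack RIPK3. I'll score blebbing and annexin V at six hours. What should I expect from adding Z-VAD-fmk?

The usual worry is that caspase inhibition diverts cells into necroptosis, but that requires RIPK3.

More interesting is that a protease blocker will meet material from two organisms, so it might stop a second cause of death and have that counted as its normal action. With live cytosolic S. aureus this is a real concern: Z-VAD-fmk inhibits purified staphopain A, which promotes apoptosis-like death, so protection may overstate caspase involvement.

That needs active bacterial enzyme inside the cell, though. Washed, autoclaved bacteria neither carry any nor make more. TRAIL triggers apoptosis through caspase-8, so I expect blebbing and staining to fall sharply. I'll run the standard drug and vehicle comparison, and read protection as caspase inhibition in the ordinary way.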